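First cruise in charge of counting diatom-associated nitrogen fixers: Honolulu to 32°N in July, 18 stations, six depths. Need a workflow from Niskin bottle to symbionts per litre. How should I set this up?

I'd filter whole bottles and count by epifluorescence, adding a live net tow at each station. Sample around 5, 25, 45, 75, 100 and 125 m, and pack about 150 filters for 108 samples plus replicates and spares.

Drain each Niskin sample promptly into a dark, calibrated 2 to 4 L bottle, since chains sink or float. Invert gently and filter onto 25 mm, 5 µm polycarbonate below 100 mbar, recording the volume. Use 0.5 to 1 L in blooms. Where cells are scarce, gravity filter a whole Niskin through a 47 mm, 10 µm membrane instead.

Cover the filter with 2% formaldehyde in filtered seawater for 20 minutes in a hood, drain, and mount in low-fluorescence oil. Count within a day or two if possible, otherwise freezing slides in the dark, ideally at −80 °C.

Scan the whole filter at 200x under green excitation, around 530 to 560 nm, and confirm at 400x. Record host species, occupied and empty hosts, trichomes, heterocysts and free trichomes separately.

In summer blooms near 30°N, Richelia in Hemiaulus hauckii can fluoresce only red and be invisible on filters, even while orange in other hosts. So count live cells from many towed chains on glass, crush them gently, and score trichomes with a terminal heterocyst, using optics that pass red.

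Divide counts by litres filtered and by the fraction of filter examined. Where filters miss symbionts, multiply hosts per litre by the tow's trichomes per host scored, assuming that ratio holds across depths. Counting 100 gives about 10% error at best, and zero in 2 L means fewer than about 1.5 visible trichomes per litre.

Before sailing, check both sets of optics and practise on a net tow. Duplicate one depth per station to measure your real precision.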